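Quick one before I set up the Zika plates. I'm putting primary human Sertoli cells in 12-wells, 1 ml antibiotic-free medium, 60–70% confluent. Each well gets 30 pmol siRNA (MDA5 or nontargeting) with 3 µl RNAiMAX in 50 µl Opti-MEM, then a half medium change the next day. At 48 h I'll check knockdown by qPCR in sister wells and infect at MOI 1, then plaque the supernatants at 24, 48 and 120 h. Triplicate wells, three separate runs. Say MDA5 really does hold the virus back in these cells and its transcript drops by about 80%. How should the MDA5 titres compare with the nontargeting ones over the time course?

Let's start with what MDA5 does. It senses viral double-stranded RNA and drives interferon, so its effect comes after replication has begun. Removing it should hardly change entry, but should let infected cells produce more virus and leave their neighbours less protected. At MOI 1 we expect at least roughly a third of the cells to escape the first round, so there is room for a difference in spread.

We should ask whether the knockdown lasts. Our final sample falls seven days after transfection, and MDA5 is itself interferon-inducible, so infection will push its expression back up. To erase the effect, though, protein would have to recover early, while the antiviral response is being established. About 30 nM siRNA in slowly dividing primary cells should cover the first couple of days of infection. Partial recovery is more likely to narrow the late gap than to remove the earlier one.

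We might also worry that RIG-I covers for the loss, or that transfection primes interferon in both arms. Either would have to dominate the response to hide MDA5. We are assuming that MDA5 makes a real contribution, and standard short siRNAs at this dose are usually weak stimuli, with the nontargeting wells sharing the lipid exposure. These could limit the size of the effect, but give us no reason to expect a reversal.

So we expect higher titres with MDA5 siRNA than with the nontargeting control. The difference should be small or absent at 24 h and clearer by 48 h, perhaps a few-fold as a rough estimate. At 120 h the knockdown wells will probably still be higher, although the gap may shrink as silencing fades or titres plateau. Late convergence would not argue against restriction by MDA5, and you can set up the plates as planned.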